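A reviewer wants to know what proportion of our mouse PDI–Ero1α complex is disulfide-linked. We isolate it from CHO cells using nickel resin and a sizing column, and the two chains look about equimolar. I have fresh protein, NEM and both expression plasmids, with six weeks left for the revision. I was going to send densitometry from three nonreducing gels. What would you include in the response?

Send three measurements: the subunit ratio, wild-type linkage stated as a lower bound, and linkage with PDI's resolving cysteine changed to alanine. Replicate gels alone could agree closely while missing most of the bonds. That cysteine seems inaccessible to NEM in the native complex and severs the link once denaturation begins, however much reagent or time you allow.

This week, mutate the mouse equivalent of human Cys400 and, separately, the resolving cysteine of the other active site. Purify each complex and get its molar ratio from a reducing gel. Incubate each beside wild type in 20 mM NEM for 10 minutes at room temperature, then add nonreducing SDS buffer and hold at 95°C for 5 minutes. With loading matched, divide nonreduced by reduced monomer intensity and subtract the result from one.

Look for a sharp increase in a species that comigrates with the wild-type adduct. If time permits, check whether removing Ero1α's suspected linking cysteine abolishes co-purification without destabilizing it. Tell the reviewer that burial is inferred, and that the mutant may exaggerate occupancy by preserving a temporary bond.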